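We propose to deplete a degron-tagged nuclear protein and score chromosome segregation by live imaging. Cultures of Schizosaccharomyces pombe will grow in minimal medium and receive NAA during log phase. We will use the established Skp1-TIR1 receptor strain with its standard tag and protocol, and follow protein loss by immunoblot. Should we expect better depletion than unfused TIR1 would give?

This expectation depends on an engineered improvement, and those can fail when they leave the organism in which they were developed. This very fusion is an example. In Saccharomyces cerevisiae it preserves the uninduced level but clears reporters more slowly than plain TIR1, despite the argument that tethering assists ligase assembly. The cause is unknown.

For that objection to apply, the design would have to be moving to a different host. Your cells are fission yeast, where the fusion is known to improve depletion, and you are keeping the established system. Better depletion is the reasonable expectation. Keep the fusion, follow the standard protocol, and score segregation as proposed.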